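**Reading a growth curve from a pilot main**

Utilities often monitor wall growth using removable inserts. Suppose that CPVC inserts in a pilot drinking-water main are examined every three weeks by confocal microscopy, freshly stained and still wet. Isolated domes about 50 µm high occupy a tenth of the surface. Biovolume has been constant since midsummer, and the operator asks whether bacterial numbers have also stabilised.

The domes are the telling detail, because they pack most cells where dye may reach only the outer layer. Numbers can then rise severalfold without adding much fluorescent volume. Before answering, examine orthogonal sections of the largest domes at every date for dark interiors. Divide subsequent inserts between imaging and cell recovery by sonication, scraping, and rinsing. Calculate cells per area as cytometric concentration times total liquid volume divided by harvested area. Hollow domes with increasing counts indicate undermeasurement, and the counts should then define the trend.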